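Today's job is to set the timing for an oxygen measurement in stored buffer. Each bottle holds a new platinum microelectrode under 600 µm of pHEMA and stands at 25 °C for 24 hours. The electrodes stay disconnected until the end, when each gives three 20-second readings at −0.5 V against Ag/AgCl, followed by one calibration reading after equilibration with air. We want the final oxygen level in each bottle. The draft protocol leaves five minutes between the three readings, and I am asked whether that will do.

The thing I would worry about with thick pHEMA is the current creeping upward as pulses accumulate. That matters when an electrode is read every few minutes for many hours, because hundreds of pulses can make steady oxygen appear to climb.

Here, though, the electrodes are new and spend the day disconnected. Each receives four pulses in all, including calibration. At a rough 0.1% per pulse, that amounts to less than half a percent. The 24 hours are simply storage time, and spreading the three readings an hour apart would not remove a single pulse.

So the ordinary rule applies, and I only need to wait for the oxygen consumed by one reading to diffuse back before taking the next. Five minutes is reasonable after a 20-second pulse. I will average the last 5 seconds of each pulse, confirm that the three values agree, and convert their mean to oxygen with that electrode's calibration. I am approving the timing as drafted.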